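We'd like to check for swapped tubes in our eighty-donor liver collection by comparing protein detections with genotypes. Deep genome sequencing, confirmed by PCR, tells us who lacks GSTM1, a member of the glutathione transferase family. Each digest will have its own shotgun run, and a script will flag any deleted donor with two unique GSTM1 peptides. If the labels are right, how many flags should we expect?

Faulty genotypes would be most people's concern, but yours rest on two independent methods.

The weaker assumption is that a protein with close relatives leaves no trace when it is missing. Some labs find several unique peptides in gene-negative samples, while others find none. Material lingering from other runs or mistaken matches to relatives might explain this.

Your deleted donors still make other mu-class transferases and share an instrument with carriers. You could get no flags or many, and might throw out correctly labelled tissue.

Change the script to weigh coverage and abundance together. Have it find all residues covered by GSTM1-exclusive peptides across the collection, then plot each sample's share of them against its mean exclusive-peptide count. Draw cutoffs in the gap between groups. Fragmentary coverage at trace levels indicates probable absence and agrees with a deletion. Hold intermediates as unresolved, and when a deleted donor falls in the strong, nearly complete group, genotype that tube again.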